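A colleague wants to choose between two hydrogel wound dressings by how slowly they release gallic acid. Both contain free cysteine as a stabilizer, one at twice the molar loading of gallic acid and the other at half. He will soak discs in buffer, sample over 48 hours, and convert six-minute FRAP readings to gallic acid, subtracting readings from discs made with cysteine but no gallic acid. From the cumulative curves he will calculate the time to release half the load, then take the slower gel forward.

The half-release times depend on concentrations that this plan is likely to overstate. Cysteine can leave the gel along with gallic acid, and together they read far above the sum of their separate FRAP signals. In prepared solutions, expect about double at two thiols per phenol, with an extreme phenol–thiol pair nearing fivefold. The control discs cannot reveal this, since they contain no phenol. If the signal doubles, a gel will appear half empty when only a quarter of its load has left, and unequal cysteine loadings could reverse the ranking.

The size of the error in gel eluate has to be established directly, so I recommend this sequence.

1. Collect early, middle and late samples from both gels, and measure their free thiol, for example with Ellman's reagent.

2. Run FRAP on each sample, on cysteine at the expected level (or about 6 µM final), and on both together at identical final concentrations. If the combination is more than about 10% above the sum, stop using untreated samples.

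3. In that case, add 2.5 moles of mercury(II) acetate per mole of thiol to each aliquot before the reagent. An aliquot holding 20 nmol of cysteine needs 50 nmol. Recalculate at every time point, since half an equivalent masks incompletely and more than 2.5 causes turbidity. Mercury is highly toxic and must go into hazardous waste.

4. Repeat the spike with masking, counting the added cysteine in the dose. Simple mixtures come within about 10% of the phenol alone, and this step tests whether the remedy carries over to his eluates.

5. Read the full series at six minutes, calculate cumulative release with allowance for withdrawn volumes, and find where each curve crosses half the load.

CUPRAC would give an additive total of gallic acid and cysteine, but his decision concerns gallic acid alone. He should budget for masked FRAP and choose the dressing from curves that have passed the spike check.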